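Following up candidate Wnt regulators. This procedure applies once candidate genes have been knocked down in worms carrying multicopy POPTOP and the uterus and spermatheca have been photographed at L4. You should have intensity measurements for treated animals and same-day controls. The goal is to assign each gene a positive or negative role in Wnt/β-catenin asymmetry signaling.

The customary approach calls a gene an inhibitor if its knockdown brightens the reporter. That would mislabel the activator LIT-1, whose loss gives two- to threefold brightening here, apparently because POPTOP can rise with nuclear POP-1.

1. Run sys-1 RNAi and a temperature-sensitive lit-1 mutant shifted for the final day. Expect roughly tenfold dimming from the former and brightening from the latter. Findings vary between labs, so confirm both.
2. Divide background-subtracted intensity by the control value. Log only changes beyond control variation, since basal signal is noisy.
3. Retest bright hits with pop-1 or sys-1 reduced, using one vector for both fragments. Losing the increase establishes dependence only.
4. Image gonadal GFP::POP-1 and LIT-1::GFP, because more nuclear POP-1 with less LIT-1 suggests failed export.
5. Treat mothers and count their offspring's seam cells for independent, though indirect, evidence. Fewer than 16 per side suggests weakened signaling.
6. Assign roles from steps 4 and 5 together, since brightness cannot decide them. Excess nuclear POP-1 with seam cell loss marks a possible activator. Leave unsupported hits unassigned.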